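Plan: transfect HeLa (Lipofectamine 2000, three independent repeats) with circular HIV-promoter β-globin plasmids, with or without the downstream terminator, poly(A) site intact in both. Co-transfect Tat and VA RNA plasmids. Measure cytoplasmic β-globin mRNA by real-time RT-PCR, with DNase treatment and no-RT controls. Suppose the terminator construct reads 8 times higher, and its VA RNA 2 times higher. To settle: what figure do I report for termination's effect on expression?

Your two readings need combining, because the β-globin signal reflects both expression per plasmid and how much plasmid reached the cells. VA RNA is made by polymerase III from a separate plasmid, so a twofold rise most simply means twice the effective delivery or RNA recovery. Could the terminator itself raise VA RNA? It would have to double the output of another polymerase on another template to explain that reading, which is much less likely than an ordinary difference between transfections or DNA preparations. Dividing by VA is appropriate.

The other question is the circular template. Without a terminator, polymerase can continue around the backbone and reach the HIV promoter, where it might hinder initiation. To explain the whole corrected difference, it would have to prevent about three quarters of productive initiation. Some readthrough is likely, especially with Tat, but the intact poly(A) site lets the transcript be cleaved and encourages polymerase loss over the following kilobases. Those polymerases that return cross the promoter briefly, and a strongly activated promoter can fire again between passages. A contribution is plausible, but I would not expect it to explain everything. It would also be a consequence of failed termination, so it bears on the mechanism and on extrapolation to chromosomal genes while leaving your measured comparison valid.

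Report about a fourfold increase, from 8 divided by 2, in VA-normalised cytoplasmic β-globin mRNA with the terminator. Calculate that ratio within each repeat and give the geometric mean with its interval, stating that it applies to transiently transfected circular plasmids. If you later want to attribute the gain specifically to better RNA processing, compare promoter-proximal nascent transcription between the constructs, but you do not need that to report this figure.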